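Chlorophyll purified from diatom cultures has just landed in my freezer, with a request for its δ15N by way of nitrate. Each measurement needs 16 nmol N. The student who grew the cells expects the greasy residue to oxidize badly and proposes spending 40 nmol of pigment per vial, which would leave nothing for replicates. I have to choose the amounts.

I will start with 4 nmol, since each molecule carries four nitrogens. Greasiness need not prevent digestion: dried vanadyl octaethylporphine gives nearly quantitative nitrate without ultraviolet light, and ample base appears to be what matters. My dried aliquots will get 1 mL of 0.05 M K2S2O8 in 0.5 M NaOH, then 55 minutes at 120°C. Loading 40 nmol could overshoot tenfold. Complete conversion without irradiation is not established for algal extracts, so I will irradiate for six hours in dichloromethane before drying, until unexposed splits give the same recovery and δ15N.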